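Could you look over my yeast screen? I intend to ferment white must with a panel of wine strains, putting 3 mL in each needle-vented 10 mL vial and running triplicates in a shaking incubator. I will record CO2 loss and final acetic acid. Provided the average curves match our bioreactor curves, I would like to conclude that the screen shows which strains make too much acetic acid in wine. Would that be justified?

Normal average CO2 curves can coexist with abnormal end products, so no. Shaken 3 mL fills give poor replicate agreement, with acetic acid and acetaldehyde far above wine levels. Shaken 5 mL repeats better, and static 5 mL best.

Findings vary between laboratories, so first run one strain in all three conditions, with six vials each. Compare means, standard deviations and coefficients of variation, and discard any condition far exceeding wine's approximate 0.2–0.6 g/L acetic acid or 20–80 mg/L acetaldehyde. Screen in static 5 mL if your pilot confirms its advantage.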